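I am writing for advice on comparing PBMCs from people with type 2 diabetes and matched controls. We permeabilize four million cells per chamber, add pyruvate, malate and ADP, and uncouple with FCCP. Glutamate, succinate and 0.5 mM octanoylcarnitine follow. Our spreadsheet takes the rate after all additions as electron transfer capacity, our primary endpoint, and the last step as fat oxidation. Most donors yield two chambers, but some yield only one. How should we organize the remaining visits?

Your spreadsheet could report too little capacity and a negative rate of fat oxidation. Octanoylcarnitine at 0.5 mM can inhibit uncoupled PBMCs respiring on your mixture, and that fall alone says nothing about defective fat oxidation in diabetes.

For donors with two chambers, remove octanoylcarnitine from your present sequence. Titrate FCCP again after succinate, since added substrates can shift its optimum, and use the peak as capacity. Start the other chamber with ADP and 0.1 mM malate, without FCCP. Record that baseline, add octanoylcarnitine and then cytochrome c, and take the rise over baseline as fatty acid oxidation.

For donors with one chamber, protect your primary endpoint by doing the capacity run. If you need both values, you can do the fat oxidation steps first, then add the other fuels and uncouple. Validate that order beforehand in a few runs paired with octanoylcarnitine-free chambers.

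In existing traces, reread the plateau preceding octanoylcarnitine. Avoid a fixed correction, because the evidence is too sparse to supply one. A pilot against vehicle will separate inhibition from drift in your cells.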